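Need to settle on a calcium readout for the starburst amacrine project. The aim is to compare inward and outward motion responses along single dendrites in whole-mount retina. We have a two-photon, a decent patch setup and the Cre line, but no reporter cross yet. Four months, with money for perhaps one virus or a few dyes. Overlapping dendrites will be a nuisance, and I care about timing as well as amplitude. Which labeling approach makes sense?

I'd fill single starbursts with 100 to 200 µM OGB-1 plus about 30 µM Alexa 594. That eliminates overlap, gives fast onsets and lets you start now.

1. Target small, round somata in the ganglion cell layer and confirm the morphology in red.
2. Allow 15 to 20 minutes for filling, then image distal varicosities near 930 nm at 50 Hz or faster, letting the retina adapt to scanning first.
3. Compare amplitude and onset with directions interleaved, since dye buffering prolongs decay.

If responses wash out, switch to sharp electrodes or electroporation. Dilute Cre-dependent GCaMP8 AAV is better if you need many cells, but each attempt at sparse labeling costs three to four weeks, so decide by the end of month one.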